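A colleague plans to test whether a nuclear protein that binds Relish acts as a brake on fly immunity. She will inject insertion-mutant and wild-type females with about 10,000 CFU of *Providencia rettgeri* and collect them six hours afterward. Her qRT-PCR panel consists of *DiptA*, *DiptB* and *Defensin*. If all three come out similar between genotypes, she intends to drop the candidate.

This panel could discard a real regulator, and it needs *Attacin D* (*AttD*) as its primary readout. In this infection, neither Diptericin reveals loss of Pirk or Pickle, possibly because both are already fully induced. *Defensin* reveals Pirk loss but misses Pickle loss, because it also depends on Toll here, and Pickle represses only transcription driven by Relish alone. A protein acting like Pickle could therefore escape all three assays. *AttD* depends only on Imd in this infection and rises above infected wild-type levels when either regulator is lost.

Results vary from lab to lab, so she should verify the readout with a *pirk* mutant in the same experiment. She should include unchallenged females of all three genotypes, measure every transcript in the same cDNA, and divide each reference-normalized value by the infected wild-type mean.

If no transcript reveals the *pirk* mutant, she should change the time, dose or transcript before dropping anything. If *AttD* is elevated in both mutants, she should keep the candidate, even with unchanged Diptericins, and confirm it over a deficiency or by rescue.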